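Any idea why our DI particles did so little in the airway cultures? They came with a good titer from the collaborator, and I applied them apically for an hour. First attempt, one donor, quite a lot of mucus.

My best bet is that the mucus trapped the particles before they reached the cells. Assuming these are influenza DIs, sialylated mucins act as decoy receptors, and an hour isn't long to get through a thick layer. I'd consider these causes, in order:

1. Mucus blocked entry. Wash apically two or three times with warm PBS containing calcium and magnesium, for 10 to 15 minutes each, the day before and again just before dosing. Then apply about 50 µL per 6.5 mm insert for two hours.

2. The effective dose was low. Protection depends largely on DI and challenge virus reaching the same cells, and a titer from a cell line can overstate delivery to airway epithelium. Ask whether the number means genome copies or infectious units, and try your highest practical dose plus a tenfold dilution. If the lot was grown helper-free in complementing cells, ask for its DI RNA content too, since plaques on those cells can include particles lacking the DI segment.

3. The challenge or timing hid the effect. Give the DIs with the challenge or up to a day before, keep the challenge light, and sample at 24, 48 and 72 hours, since a delay in growth can disappear by the endpoint.

4. The stock lost activity in shipping or thawing. Use a fresh aliquot, kept on ice, and repeat the collaborator's own interference assay.

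The quickest way to separate these is to compare washed and unwashed inserts from the same donor, with that cell line assay alongside. Aim for three inserts per condition, and give the challenge-only controls identical washes, because removing mucus helps the challenge virus too. If washing restores protection, you have your answer. If only the cell line is protected, look at dose and timing, and if it also fails, request new stock.

Should it still be unclear, measure cell-associated DI RNA by junction RT-qPCR in rinsed, co-infected inserts, where a rise over input shows delivery and amplification. Save your apical washes at minus 80 for titering, and try two more donors before concluding that the particles don't work in this model.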